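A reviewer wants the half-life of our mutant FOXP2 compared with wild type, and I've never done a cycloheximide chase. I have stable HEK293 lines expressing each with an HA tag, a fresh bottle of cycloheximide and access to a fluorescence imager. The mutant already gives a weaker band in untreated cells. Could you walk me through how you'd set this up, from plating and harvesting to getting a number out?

I'd run a 24-hour pilot, then three independent chases with adjusted timings.

1. Seed 400,000 cells per well in six-well plates, one well per time point.
2. Next day, add 50 µg/ml cycloheximide. Harvest at 0, 1, 2, 4, 8 and 24 hours, including a final vehicle control. Exclude times with substantial cell death.
3. Lyse in RIPA with protease inhibitors and sonicate. Check the pellet in your pilot, as the weaker mutant could be insoluble. Even SDS sample buffer may leave protein behind, so try it with and without 300 mM NaCl. If either recovers more FOXP2, use the better buffer for both lines.
4. Blot 20 µg for HA, normalizing to total protein. Rapid c-Myc loss confirms the drug worked.
5. Divide by each line's own time zero, which accounts for the weaker starting band.
6. Fit each replicate to an exponential decay and compare half-lives (0.693/k). If signal never halves, report the half-life as exceeding your last time point.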